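Deciding whether a mutant CRISPR system still works is a job often given to phage plaque assays. I've been reading that a mutant can fail there completely and still turn away plasmids, probably because repeated infection cycles hide partial protection. What I take from this is that a test ideal for a strong response can round a weak one down to zero.

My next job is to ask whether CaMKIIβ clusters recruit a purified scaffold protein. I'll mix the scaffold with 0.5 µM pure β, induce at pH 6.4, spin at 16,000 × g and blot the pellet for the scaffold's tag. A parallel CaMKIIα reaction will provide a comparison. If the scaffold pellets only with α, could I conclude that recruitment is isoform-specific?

I couldn't. The spin is my plaque assay, α the intact defence and β the mutant. Scaffold bound to clusters that never sediment would look unbound, and I'd claim a specificity that might not exist. Unlike the CRISPR workers, though, I can keep my assay and strengthen it.

β's induced clusters largely escape 16,000 × g, probably being smaller or looser than α's. I'll pre-clear both proteins at 100,000 × g for 45 minutes, then spin reactions at 100,000 × g for 30 minutes, all at 4 °C. I'll include non-induced and scaffold-only tubes and blot both fractions for both proteins. Only once β itself pellets above background will I interpret a missing scaffold band.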